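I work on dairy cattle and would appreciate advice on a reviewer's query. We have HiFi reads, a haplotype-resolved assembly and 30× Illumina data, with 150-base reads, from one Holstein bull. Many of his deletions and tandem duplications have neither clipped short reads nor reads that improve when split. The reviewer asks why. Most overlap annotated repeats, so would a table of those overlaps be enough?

An overlap table cannot tell a junction that resembles the reference from one that was badly sequenced. In humans, the latter appears to explain most unsupported duplications. Cattle proportions may differ, so measure both properties.

First, reconstruct each allele from phased HiFi reads, including 2 kb either side, for variants spaced at least 4 kb apart. Insist on a single event of the right size, three closely matching spanning reads at minimum, and no remaining variants on that haplotype. Everything depends on this sequence being correct.

Second, score all 150-base windows spanning a breakpoint against the local cattle reference and a version containing only that variant. Divide the number favouring the edited version by the total. Below 0.3 is uninformative, and at least 0.5 is distinctive.

Third, align the bull's short reads to the reconstructed alleles and count exact matches spanning breakpoints. The usual warning level of under five assumes 50×, so calibrate against his supported variants of matching zygosity.

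Send the reviewer a two-way table for each variant type. Distinctive junctions with scarce exact reads suggest poor sequencing, while those with many call for checking aligner and caller settings. Confirm by simulating 30× reads from his assembly, which should rescue the poorly sequenced group.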